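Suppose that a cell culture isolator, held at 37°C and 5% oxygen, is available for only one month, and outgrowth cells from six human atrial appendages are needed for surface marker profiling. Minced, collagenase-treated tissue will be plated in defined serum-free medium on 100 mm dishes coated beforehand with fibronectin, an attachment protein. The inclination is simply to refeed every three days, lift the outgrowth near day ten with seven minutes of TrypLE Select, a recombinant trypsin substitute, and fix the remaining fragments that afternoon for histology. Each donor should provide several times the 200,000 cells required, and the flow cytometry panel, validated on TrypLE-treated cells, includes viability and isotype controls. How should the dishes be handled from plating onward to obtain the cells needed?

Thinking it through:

Our requirement is 200,000 cells per donor, and one harvest should supply several times that, so the question is whether anything could use up the margin or distort the profile. Attachment comes first, because fragments that float give little outgrowth and there is no serum to supply adhesion proteins. The fibronectin coating covers that need, and ordinary gentle refeeding should leave settled pieces in place. Feeding also progressively dilutes residual collagenase and removes loose blood cells.

Seven minutes of TrypLE may leave some cells behind, and washing and staining will lose more. If we started with 600,000 and lost half, we would still have 300,000. Incomplete lifting could favour loosely attached cells, but this is a normal exposure for a young outgrowth, and all six donors receive the same treatment. The enzyme can also clip surface proteins, which would matter with untested antibodies. Our panel was validated on cells treated this way, however, and the viability and isotype controls help with dead cells and nonspecific binding.

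Fixing the fragments is the irreversible step, since they could probably produce further outgrowth if returned to culture. That would be valuable if we were short of cells or needed to bank them, but we need only one profile per donor. Later harvests would add handling and might differ in composition, while the tissue for histology would spend longer in culture. As for the calendar, harvesting near day ten leaves almost three weeks of isolator time, so a donor whose cells emerge a few days late still fits comfortably.

We can go ahead as planned, with good confidence of getting enough cells. We plate on the fibronectin-coated dishes, keep them at 37°C and 5% oxygen, and refeed every three days. Near day ten we lift the outgrowth with seven minutes of TrypLE Select for flow cytometry, then fix the remaining fragments that afternoon.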